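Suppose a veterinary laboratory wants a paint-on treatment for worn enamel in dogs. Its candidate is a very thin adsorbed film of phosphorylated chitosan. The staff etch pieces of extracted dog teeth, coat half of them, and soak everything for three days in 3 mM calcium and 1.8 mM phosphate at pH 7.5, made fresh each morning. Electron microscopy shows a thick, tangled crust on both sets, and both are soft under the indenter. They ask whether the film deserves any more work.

Look at the uncoated pieces first. They grew a thick crust with no help at all. A solution this far above saturation probably precipitates by itself, and the resulting mineral collects on good and bad templates alike. Fresh solution each morning simply supplies more. The film has yet to receive a fair test, which means roughly six days in something slower, such as artificial saliva.

Here is how I would arrange it. First, choose the saliva, note its ingredients, and retain the original solution as a side arm.

Second, warm both liquids to 37 °C without teeth for the full interval between changes. Watch for sediment and track extinction at 405 nm. Climbing readings point to particles in the liquid, and a subsequent drop can signal that they are crystallizing. In that event, bring down the calcium, phosphate or pH and repeat the check. Do not assume that a twofold dilution is enough.

Third, try a few bare pieces and a few coated with ordinary chitosan. You want conditions in which these gain very little, so that any guided growth stands out.

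Fourth, run all the groups with daily changes, collecting pieces around days three and six. Quick precipitation assays cannot tell you how long a surface needs.

Fifth, examine cross-sections for oriented crystals growing out of the native ones. Merely identifying hydroxyapatite by diffraction would also pass a useless crust.

Sixth, measure hardness by nanoindentation and divide the gain, treated minus etched, by the original loss, sound minus etched.

A thin, orderly layer confined to the treated pieces calls for more time. Crust everywhere calls for another look at the liquid. Remember that the support for this approach comes from one family of peptides in vitro. For a polysaccharide on dog teeth, six days is an opening estimate that your pilot must check.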